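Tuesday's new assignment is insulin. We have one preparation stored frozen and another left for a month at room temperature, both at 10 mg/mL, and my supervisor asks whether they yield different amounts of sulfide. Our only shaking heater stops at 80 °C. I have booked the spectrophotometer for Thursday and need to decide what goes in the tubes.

Ascorbate stays on the shelf. It looks helpful for a protein with disulfides, yet alkali releases sulfide by itself, and at this very temperature ascorbate in NaOH makes albumin's yield plunge.

I also must not cut the heating short. Unable to run 45 minutes at 95 °C, I will start with 60 minutes at 80 °C and locate the plateau with a time course.

Before capping and shaking, I will combine 50 µL insulin, 100 µL trisodium phosphate (0.4 M, more consistent than NaOH), 50 µL SDS (0.5 M) and 15 µL zinc acetate (10%). Afterwards come a 2.5-minute spin at 8,000 g and three PBS washes. The precipitate receives 200 µL water and 50 µL of N,N-dimethyl-p-phenylenediamine (70 mM) with ferric chloride (40 mM) in 4 M HCl. At 30 minutes I measure 663 nm alongside fully processed sulfide standards and blanks.

I expect around one sulfide per disulfide, so even a strong signal means only alkali-labile sulfur. Claiming polysulfides would take something independent, such as mass spectrometry.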